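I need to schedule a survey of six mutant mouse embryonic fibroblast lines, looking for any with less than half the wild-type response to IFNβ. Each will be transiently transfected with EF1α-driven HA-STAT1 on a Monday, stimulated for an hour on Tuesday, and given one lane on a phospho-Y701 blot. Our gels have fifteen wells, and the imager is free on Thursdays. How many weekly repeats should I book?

Before counting weeks, I should ask whether a defect would show at all. We're forcing high expression of the molecule we score, and that can uncouple its activation from events upstream. A signal added to every lane is a bias, which averaging won't remove.

Excess STAT1 can pick up Y701 phosphate in fibroblasts with no type I interferon receptor. Even a mutant with a severalfold loss of signaling could then resemble wild type, week after week. This doesn't occur in every lab, and the reason is open, so I need to see how our cells behave.

Week one will be a pilot: wild type and IFNAR1 knockout, each untransfected, with empty vector or with HA-STAT1, all with and without IFNβ. Those twelve lanes fit on one gel. I'll keep the construct only if the knockout shows little signal and wild type is clearly induced. Otherwise we survey endogenous STAT1 without transfection. Then I'll provisionally book three repeats, with an untreated lane for every line, and compare fold induction of phospho over total STAT1.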